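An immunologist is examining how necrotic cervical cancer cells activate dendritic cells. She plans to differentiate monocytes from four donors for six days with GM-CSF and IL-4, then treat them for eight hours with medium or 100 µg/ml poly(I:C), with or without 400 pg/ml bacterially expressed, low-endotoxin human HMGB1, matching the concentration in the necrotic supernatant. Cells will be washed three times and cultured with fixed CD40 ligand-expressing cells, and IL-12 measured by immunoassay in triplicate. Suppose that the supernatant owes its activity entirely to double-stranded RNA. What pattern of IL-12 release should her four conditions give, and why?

Poly(I:C) stands in for the double-stranded RNA here. Monocyte-derived dendritic cells detect it through TLR3 and MDA5, and eight hours is enough to induce type I interferon and prime them for strong IL-12 production when CD40 is engaged. That priming persists through washing.

One concern is that recombinant HMGB1 could have activity of its own, either from bacterial contaminants or by binding RNA and helping its uptake. However, 400 pg/ml is only about 16 pM, roughly a thousandfold below concentrations commonly used to stimulate cells. Endotoxin carried by so little low-endotoxin protein is negligible, and poly(I:C) exceeds it 250,000-fold by mass, so hardly any of the RNA could be complexed.

Another is that early stimulation could exhaust the cells before they meet CD40 ligand. That is mainly a feature of longer maturation, around a day or more, particularly with LPS. After eight hours of poly(I:C), they should still respond well.

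She should therefore see low IL-12 with medium, reflecting CD40 ligation alone, and about the same with HMGB1 alone. Poly(I:C) should give a marked increase, and poly(I:C) plus HMGB1 should give essentially the same high level. Absolute amounts will vary among donors, but the pattern should hold within each, most clearly for IL-12p70. This would show that an RNA mimic is sufficient for priming and that this dose of recombinant HMGB1 adds nothing detectable. Attributing the supernatant's own activity to RNA would rest on removing that activity with a nuclease that digests double-stranded RNA.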